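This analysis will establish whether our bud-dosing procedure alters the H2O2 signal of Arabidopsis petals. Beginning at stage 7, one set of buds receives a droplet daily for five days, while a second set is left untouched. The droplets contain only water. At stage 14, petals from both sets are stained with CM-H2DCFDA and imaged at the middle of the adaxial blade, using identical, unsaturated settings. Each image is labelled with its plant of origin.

We will divide the background-subtracted CM-H2DCFDA intensity of dosed petals by that of untouched petals, using plants as replicates and reporting a confidence interval. A second stain becomes necessary when buds repeatedly receive potassium iodide, which can raise superoxide while removing H2O2. Findings on that effect differ among labs, so anyone dosing with iodide should check it with dihydroethidium. Our droplets contain no scavenger, and our question concerns only the H2O2 signal. The single stain is therefore sufficient, and the ratio will be read as the procedure's relative effect on that signal.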